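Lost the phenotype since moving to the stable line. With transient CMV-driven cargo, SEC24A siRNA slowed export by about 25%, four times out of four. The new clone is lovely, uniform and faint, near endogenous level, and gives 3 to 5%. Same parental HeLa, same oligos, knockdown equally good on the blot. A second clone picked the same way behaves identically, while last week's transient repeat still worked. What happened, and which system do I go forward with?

Most likely, the phenotype depends on cargo load. At near endogenous expression, residual SEC24A and the other paralogs can cope, whereas CMV-driven cargo makes export capacity limiting. Two matching clones argue against a clonal quirk, and the transient repeat shows your reagents still work.

I'd go forward with both, using the stable line for physiological claims and the transient as a sensitized assay, described as such. Then I'd do the following:

1. Bin your existing transient data by expression per cell. An effect that grows with brightness and vanishes at the clone's level would largely settle it.
2. Transfect the clone with either CMV cargo or empty vector. If only extra cargo restores the phenotype, load is responsible. If empty vector does too, suspect transfection stress.
3. Knock down SEC24A and SEC24B together in the clone, alongside each alone, at about 10 nM per oligo with total siRNA matched. A defect in the double would point to redundancy. Include an early time point, where delays show best.

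If you want one system for the long term, make a doxycycline-inducible line and titrate from about 1 to 1000 ng/mL, which gives you uniform cells at both loads. Should the double knockdown do nothing, try a SEC24A knockout before concluding that it is dispensable at normal cargo levels.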